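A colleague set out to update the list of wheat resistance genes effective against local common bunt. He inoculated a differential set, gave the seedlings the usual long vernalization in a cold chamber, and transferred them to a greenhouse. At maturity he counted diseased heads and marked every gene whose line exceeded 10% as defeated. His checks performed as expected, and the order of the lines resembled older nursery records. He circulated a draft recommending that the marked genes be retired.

Every failure in this draft comes from plants grown indoors after prolonged, unbroken cold, yet the threshold applied to them belongs to field nurseries. Under that regime, lines that hold up outdoors can exceed 10% with no change in the fungus. A large share of the proposed retirements, possibly most, could be unnecessary.

His two reassurances do not address this. Very susceptible and very resistant checks change little between settings, while the lines between them may move considerably. Likewise, a familiar ranking says little about which side of a fixed threshold a line occupies. Subtracting a standard amount would not repair the scores, since genes respond unequally.

He should relabel the failures as unconfirmed and let field plots decide. That means treating the full set and both checks with the same spore lot, at about 0.75 g per 100 g of seed, and planting outside when autumn soil is at 5–10 °C. Each of two seasons needs at least two randomized blocks, with around 140 plants in a plot.

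At harvest, a single bunted spikelet makes a head positive, and incidence is 100 × positive heads / heads examined. Low scores are unreliable if the susceptible check is below roughly 50%. Repeated field values over 10% justify calling a gene overcome, whereas values remaining at or under 10% justify keeping it. Close or contradictory cases need further field testing. Although a mixture may conceal rare virulent races, a higher greenhouse score cannot demonstrate them.

Genes that fail indoors alone should be kept, noted as possibly environment-sensitive, and used alongside other effective genes. Where a line cannot survive winter outside, its indoor failure stays unresolved.

Direct evidence is slim, and cold is a likely but unproven explanation. Indoor failures may matter more where crops face similar chilling. Matching his two sets of verdicts line by line will show how far his greenhouse can be trusted. Other regions and dwarf bunt require separate tests.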